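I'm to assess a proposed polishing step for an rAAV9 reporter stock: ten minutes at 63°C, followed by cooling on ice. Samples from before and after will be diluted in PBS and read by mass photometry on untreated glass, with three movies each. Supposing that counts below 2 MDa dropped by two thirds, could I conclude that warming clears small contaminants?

What I'd actually be counting is encounters with glass, before and after a step that could alter adhesion. Large particles that visit briefly can probably register as small ones. Anything that makes them stay would then remove counts without removing any material.

That pattern is known for rAAV8. Its broad low-mass signal can be mostly an artifact accompanying capsid unbinding, and both subside after heating above about 60°C, probably as VP1/VP2 ends emerge and anchor the particles. For rAAV9 I can only suspect it, but I'd risk endorsing a step that damages capsids and purifies nothing.

The drop alone wouldn't establish cleaning, because those counts needn't have been contaminants, and a PBS blank can't reveal a background that depends on capsids. I'll keep the negative masses and work out unbinding/(binding + unbinding) for capsids in each sample. If that falls along with counts on both sides of zero, I'll suspect adhesion. Then I'll run both samples by sedimentation velocity at 230 and 260 nm. If even the starting stock contains nothing slower than capsids, I'll record its broad counts as background.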